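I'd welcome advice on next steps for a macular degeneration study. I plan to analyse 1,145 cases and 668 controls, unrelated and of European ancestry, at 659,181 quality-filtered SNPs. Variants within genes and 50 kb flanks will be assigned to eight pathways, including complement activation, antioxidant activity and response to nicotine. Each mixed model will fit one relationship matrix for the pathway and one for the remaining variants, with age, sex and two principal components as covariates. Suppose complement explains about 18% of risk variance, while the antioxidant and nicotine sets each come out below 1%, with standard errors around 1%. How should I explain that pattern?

The first thing I'd compare is the precision against the signal a small pathway could plausibly carry. As a rough illustration, 50 genes with their flanks cover 7 Mb, or about 0.25% of the genome. If the diffuse polygenic background explains 30 to 40% of variance, their proportional share is around 0.1%. Even tenfold enrichment would only equal your standard error. You therefore can't exclude modest enrichment, but the approximate upper limits of 2 to 3% are far below complement's 18%. Limited power cannot account for that gap.

I'd also consider whether smoking hides genetic effects. A variant acting only in smokers contributes a diluted average effect to your model, and rare variants are poorly tagged by the array. Either could conceal some contribution, but smoking is common enough that a large effect confined to smokers should leave a marginal signal. Hiding something comparable to complement would take an unusually strong interaction or rare-variant burden, which nothing here suggests.

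The pattern is what established genetics would predict. Complement includes common variants of unusually large effect at CFH, with further contributions from C2/CFB and C3, so a few loci can supply most of its 18%. I would write that common variation tagged in the antioxidant and nicotine sets explains little risk variance, probably no more than about 3% each, whereas complement variation explains a substantial share. This is fully compatible with smoking and oxidative damage being important causes, since a process can matter greatly without inherited differences in its genes explaining who becomes ill.

Next, report the intervals and SNP counts, and refit complement after conditioning on its known loci to see what remains. If you have smoking histories, an interaction analysis is reasonable, although it would be exploratory at this sample size.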